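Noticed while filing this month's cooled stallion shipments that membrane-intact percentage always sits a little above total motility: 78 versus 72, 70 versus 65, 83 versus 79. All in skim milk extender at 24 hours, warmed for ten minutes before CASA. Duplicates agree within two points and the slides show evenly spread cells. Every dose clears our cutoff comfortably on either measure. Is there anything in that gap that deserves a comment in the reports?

No, that gap is expected and doesn't need a comment. A sperm generally needs an intact membrane to swim, but an intact sperm isn't necessarily swimming when you measure it. After 24 hours of cooling, some are still immotile or moving too slowly to pass the CASA threshold, so membrane integrity usually sits a little above total motility.

Your differences are four to six points, all in the same direction, and the two measures rise and fall together. With duplicates within two points and evenly spread cells, there's nothing to suggest a measurement problem. Report both values with the storage time and warming conditions, and file them as passing. If a client asks, you can say, "Membrane integrity is normally slightly higher than motility because some intact sperm are not moving at the time of assessment."

I'd only look again if a stallion's gap widened well beyond his usual, to perhaps 15 or 20 points, or if motility clearly exceeded membrane integrity. For the first, check the stage temperature and reread a freshly warmed aliquot before suspecting the shipment. For the second, check the staining and whether CASA is counting drifting cells or milk particles as motile. Neither applies to this month's doses.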